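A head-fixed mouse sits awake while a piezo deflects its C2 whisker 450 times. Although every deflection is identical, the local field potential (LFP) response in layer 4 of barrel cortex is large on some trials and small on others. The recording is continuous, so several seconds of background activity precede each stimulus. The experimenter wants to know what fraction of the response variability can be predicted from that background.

Fit the frequency band of the synchronization ratio separately for each recording. From the two seconds before onset, compute power(a–b Hz)/power(1–50 Hz), trying several values of a from 1 upward and b from 5 to at least 40. Predict responses from each ratio plus onset LFP level, select by cross-validation within training trials, and score on a reserved 30%. Expect an optimum around 1–27 Hz. The customary 1–5 Hz comes from anesthetized animals. Waking states also differ at higher frequencies, so that band can miss about a third of the predictable variance.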